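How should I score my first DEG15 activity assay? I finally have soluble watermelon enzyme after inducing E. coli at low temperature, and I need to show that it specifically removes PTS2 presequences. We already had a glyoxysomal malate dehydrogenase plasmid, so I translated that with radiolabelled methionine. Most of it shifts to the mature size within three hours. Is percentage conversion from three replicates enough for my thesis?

No, because replicates will not make that substrate informative. Its junction is exceptionally easy to cleave. DEG15 has a calcium-favoured dimeric form that processes PTS2 proteins and a monomeric form that acts as a general protease, and general proteolysis is enough to produce your band. Even an unrelated cysteine endopeptidase can do it. Let thiolase and glyoxysomal citrate synthase decide instead.

1. Translate both precursors with radiolabel, keeping your current substrate merely as a sign of proteolysis. Spin out aggregates at 50,000 × g for 20 minutes.
2. Purify DEG15 on the day and inspect it on a gel. It deteriorates overnight at 4°C, and fragments return after size exclusion.
3. Add 10 µL of enzyme to 10 µL of substrate. Give one set 2 mM calcium plus calmodulin and another 2.5 mM EDTA/EGTA. Incubate at 30°C for three hours and overnight.
4. Run mature size markers, buffer alone and an inactive mutant. The mutant tells you whether DEG15 is responsible, but says nothing about specificity. If you can get plant-derived dimer, use it to prove the substrates cleavable and to set a conversion threshold.
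5. In another tube, incubate enzyme with 0.13% β-casein at 30°C. Sample at 0, 4 and 24 hours. Loss of casein indicates general protease activity.

Score the preparation as positive only when thiolase and citrate synthase both yield distinct mature-sized bands that are absent from the negative controls. Suppression by chelators makes that more convincing.

Be ready for a negative answer. Soluble protein may be incompletely folded, and calcium with calmodulin need not rescue it. Your fallback is to express the construct, with its targeting signal, in a deg15 knockout plant and blot for thiolase and malate dehydrogenase maturation. Inside plants, both depend on DEG15.

The evidence here is limited to one bacterial expression system, and these conditions are not proven to support native processing. Your preparation might work, and the plant dimer is your best check on the assay.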